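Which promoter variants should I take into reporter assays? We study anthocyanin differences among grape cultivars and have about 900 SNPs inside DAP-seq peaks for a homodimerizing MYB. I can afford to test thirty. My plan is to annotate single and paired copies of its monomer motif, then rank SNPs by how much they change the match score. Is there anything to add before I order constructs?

Check your site model first, because the ranking depends on it. In a dimer whose halves touch or nearly touch, one half can recognize bases quite unlike the monomer motif. You would label such a site a monomer and score SNPs in its other half as harmless, even if it were the protein's main dimeric site. Tolerating a mismatch probably will not help.

Begin by tallying consensus pairs for every orientation and gap, using a background with the same monomer abundance. Draw no conclusion from missing tight or overlapping pairs.

The crucial job is to learn entire dimer sites with neither half constrained. Use high-throughput SELEX with long random inserts and untruncated protein, as fragments can prefer other spacings. Turn each enriched seed and its single-mismatch neighbors into a matrix, keeping several per arrangement if needed. Peaks alone usually undersample such long motifs. You could align and orient lone monomer hits and build matrices from subsets sharing enriched words at fixed offsets, but that route is untested, so hold out peaks to check it.

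Next, scan at an initial threshold of p = 0.00001 and divide peak hits by shuffled-peak hits. Rewrite the informative positions of each altered half and repeat. Most matches should vanish; if they remain, the ordinary half may account for the enrichment.

Then score bound and unbound windows by best match, and see whether adding each dimer improves precision–recall area over monomers alone. Use gains to support altered motifs, never to eliminate conventional ones. Examine peaks that score well only as dimers.

Keep the enriched conventional matrices and the validated altered ones, confirming dimer binding by gel shift beside a single-site probe. If you borrow a matrix, simulate sequences selected with any looser motif it overlaps, since that alone may reproduce its enrichment. Evidence for drastic changes is limited, and close paralogs can differ.

Finally, score both alleles with the monomer and every retained dimer matrix, and rank SNPs by the change. If the learned halves all resemble the monomer, your original plan should do.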